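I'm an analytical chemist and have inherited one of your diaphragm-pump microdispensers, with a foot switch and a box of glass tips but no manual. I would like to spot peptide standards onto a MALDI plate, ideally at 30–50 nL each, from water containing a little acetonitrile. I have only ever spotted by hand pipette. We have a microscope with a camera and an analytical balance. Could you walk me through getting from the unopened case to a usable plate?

Calibrate drops under oil, then touch them off onto the plate. I can't confirm your model's controls, but these units generally deliver a timed air pulse per pedal press.

1. Check the supply voltage, connect the pedal and tubing, and clamp the holder, ideally in a micromanipulator. Wear eye protection, as loose tips can shoot out.
2. Start with a tip opening around 100 µm. Backfill with 2 to 5 µL of centrifuged standard using a gel-loading tip, avoiding bubbles.
3. Pulse into mineral oil, starting at maximum pressure and about 10 ms. A weak drive tends to overcome surface tension erratically, needing longer pulses that can overshoot your volume. Reduce pressure if it jets, or if a valve releases stored air, which can deliver far more. Photograph ten suspended drops and a stage micrometer. Spheres of 30 to 50 nL measure 385 to 457 µm across. Adjust the duration in 1 to 2 ms steps, checking repeatability. Expect roughly 15% volume variation, so add an internal standard for quantitation.
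4. Rinse the oil off thoroughly, since it spoils crystallisation. Cross-check in air by weighing 200 shots (refilling as needed) into a narrow tube containing water, expecting about 8 mg and correcting for evaporation.
5. Pulse just above the clean plate, letting only the liquid touch.
6. Once dry, overlay with CHCA, typically 5 mg/mL in 50% acetonitrile with 0.1% TFA, using a separately calibrated tip. Premixing is quicker but clogs more.

Recalibrate for each tip, solvent or pressure, and discard a few shots after pauses. Include a hand-pipetted control, and record positions, because these spots are hard to find.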